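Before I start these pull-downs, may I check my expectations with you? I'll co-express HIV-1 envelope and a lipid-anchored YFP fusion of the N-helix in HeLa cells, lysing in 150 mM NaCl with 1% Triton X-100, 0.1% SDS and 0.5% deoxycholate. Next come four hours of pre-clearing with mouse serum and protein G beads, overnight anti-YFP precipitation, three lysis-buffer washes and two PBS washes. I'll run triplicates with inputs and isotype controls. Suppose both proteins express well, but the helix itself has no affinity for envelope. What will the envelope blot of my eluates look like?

The obvious expectation is a blank envelope blot in the eluates. The antibody will bring down the YFP fusion, and if the helix doesn't bind envelope, the envelope should stay in the supernatant and be washed away.

What could undo that is some other route onto the beads. I'd wonder first about envelope sticking to YFP itself, since the isotype control captures no YFP and wouldn't reveal it. But that would need an interaction stable enough to survive Triton, deoxycholate and SDS through three washes. YFP is a compact, soluble protein with no particular reason to bind envelope, and this buffer is good at removing weak, incidental contacts, even between well-expressed proteins.

The lipid anchor could also link the two by holding them in the same scrap of membrane. That would be plausible in cold Triton alone, but adding deoxycholate and SDS disperses membranes much more thoroughly, so in a clarified lysate they should be in separate micelles. As for envelope sticking to antibody or protein G, four hours of pre-clearing removes much of the material prone to that, and any remainder should appear about equally in the isotype lane.

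None of these is likely to produce a convincing band under your conditions, so the straightforward expectation holds. You should see strong envelope signal in the inputs, as gp160 and whichever cleavage product your antibody recognizes, and a YFP reprobe should confirm good recovery of the bait. Depending on your secondary antibody, IgG chains may show near 50 and 25 kDa. At the envelope positions, the anti-YFP eluates should be blank in all three replicates, or show only a trace comparable to the isotype control.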